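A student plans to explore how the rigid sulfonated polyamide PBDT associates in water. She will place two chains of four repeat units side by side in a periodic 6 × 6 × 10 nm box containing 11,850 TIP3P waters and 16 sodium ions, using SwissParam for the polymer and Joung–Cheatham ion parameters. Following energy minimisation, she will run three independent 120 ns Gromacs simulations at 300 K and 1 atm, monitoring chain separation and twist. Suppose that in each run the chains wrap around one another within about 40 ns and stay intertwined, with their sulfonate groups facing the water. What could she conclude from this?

Three independent runs reaching the same structure and holding it for about 80 ns make a chance encounter unlikely. Could the simulation settings have manufactured the twist? Pressure coupling only rescales this water-filled box slightly and applies no twisting force. SwissParam and TIP3P are approximate, so the exact pitch and binding strength may be off, but they capture the main ingredients of a stiff aromatic backbone, amide hydrogen bonding and hydrated charges. Exposed sulfonates are also what that chemistry favours. She can conclude that, in this model, neighbouring PBDT chains spontaneously form a persistent double-helix-like pair with the sulfonates outside, making this a plausible way for the polymer to associate in water.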